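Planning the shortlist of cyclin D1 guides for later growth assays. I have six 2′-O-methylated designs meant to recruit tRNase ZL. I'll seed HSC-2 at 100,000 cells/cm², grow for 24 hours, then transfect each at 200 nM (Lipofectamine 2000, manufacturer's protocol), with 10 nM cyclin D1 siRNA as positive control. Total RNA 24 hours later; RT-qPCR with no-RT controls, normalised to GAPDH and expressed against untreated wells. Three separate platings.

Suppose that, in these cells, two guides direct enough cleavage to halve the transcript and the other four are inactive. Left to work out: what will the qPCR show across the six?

I'll check the amounts first. A 24-well culture would hold roughly 300,000–400,000 cells at transfection, and 200 nM in 0.5 mL is 100 pmol, or over a hundred million guides per cell. Could the lipid run out? A standard siRNA dose is about 20 pmol of a 42-nucleotide duplex, so guides of roughly 7–30 nucleotides bring about one to four times that charge. Complexing may be incomplete for longer designs, but halving the transcript in these cells already implies adequate delivery.

The cultures will be near confluence, which could lower cyclin D1. However, carcinoma cells have weak contact inhibition, and untreated wells harvested alongside share that density. The message turns over within hours, so 24 hours is ample.

Could lipid stress imitate knockdown? Untreated wells wouldn't correct for it, but it would have to approach a twofold drop relative to GAPDH. In dense cultures at the recommended dose, I'd roughly expect 0–20%, shared by all six, so the inactive guides would reveal it and the ranking would survive.

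I expect two guides near 0.5 of untreated, about one cycle later after normalisation, and four near 0.8–1.0, with clear knockdown by the siRNA. Those two make the shortlist.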